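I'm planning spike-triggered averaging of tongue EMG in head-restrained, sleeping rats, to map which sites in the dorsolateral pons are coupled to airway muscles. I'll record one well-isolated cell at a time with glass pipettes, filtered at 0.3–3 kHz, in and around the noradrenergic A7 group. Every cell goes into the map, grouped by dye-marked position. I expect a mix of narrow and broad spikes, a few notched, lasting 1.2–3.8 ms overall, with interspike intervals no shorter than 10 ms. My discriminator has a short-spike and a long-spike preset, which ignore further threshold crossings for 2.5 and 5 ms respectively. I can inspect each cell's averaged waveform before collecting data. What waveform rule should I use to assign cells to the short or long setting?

Think about what the lockout has to accomplish. It must last long enough that one action potential cannot trigger twice, and end soon enough that the next action potential is counted. Your longest waveform lasts 3.8 ms and your shortest interval is 10 ms, so any lockout between those values does both jobs.

Try the 2.5 ms preset first. It covers the narrow spikes, but a broad or notched spike could cross threshold again after it expires. That would add a duplicate trigger a few milliseconds late, which could smear the EMG average or create a false second peak. Since broad spikes may be commoner at some sites, the error could even masquerade as an anatomical pattern.

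Now try 5 ms. It outlasts the broadest spike by at least 1.2 ms and rearms a full 5 ms before the earliest expected successor. A narrow spike loses nothing by it. The trigger still occurs at the first crossing, so latency is unchanged, and the lockout acts only on the discriminator, so early EMG responses are still recorded.

Is there any remaining reason to sort the cells? Fast bursts would matter, but they would need intervals under half your stated minimum. Filtering can distort a spike and add a late lobe, but I take your durations to describe the filtered signal that the discriminator sees. Spikes from a neighbouring neuron are unwanted anyway, and your cells are well isolated. Width might hint at noradrenergic identity, but your map includes every cell and groups by position. A waveform rule would therefore add a chance of misassignment without recovering any spikes.

Use the 5 ms setting for every cell, with no waveform rule. During the inspection you already have available, simply confirm that the waveform has settled within 5 ms of its first crossing. Provided your expected durations and intervals hold, I am very sure that this single setting will serve the whole map.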